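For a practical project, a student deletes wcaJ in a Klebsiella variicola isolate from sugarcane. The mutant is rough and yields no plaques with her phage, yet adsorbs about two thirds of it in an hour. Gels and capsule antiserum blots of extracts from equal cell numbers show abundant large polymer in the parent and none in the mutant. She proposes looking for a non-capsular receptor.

**1. When does binding to a rough mutant mislead?**

It misleads when large polysaccharide remains. Even ΔwcaJ can then adsorb most phage within an hour, while lookalike mutants barely bind. Reports are mixed, so check your strain's polysaccharide and, if doubt remains, compare different mutants early and late.

**2. Does that concern apply here?**

No. Her gel and blot directly show that the polymer is absent.

**3. How should she proceed?**

She should read the binding as capsule-independent and test candidate receptors with double mutants, as usual.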